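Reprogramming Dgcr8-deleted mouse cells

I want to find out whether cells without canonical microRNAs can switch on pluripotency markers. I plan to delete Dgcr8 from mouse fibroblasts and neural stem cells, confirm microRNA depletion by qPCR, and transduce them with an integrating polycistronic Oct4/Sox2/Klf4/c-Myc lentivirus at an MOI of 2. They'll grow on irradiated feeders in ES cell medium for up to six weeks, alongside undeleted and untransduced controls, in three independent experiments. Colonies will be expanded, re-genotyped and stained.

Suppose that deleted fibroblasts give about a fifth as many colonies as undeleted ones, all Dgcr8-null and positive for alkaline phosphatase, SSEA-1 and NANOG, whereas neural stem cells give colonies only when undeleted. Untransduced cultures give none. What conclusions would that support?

The claim being tested is that cells lacking canonical microRNAs can switch on pluripotency markers. Depletion is confirmed before transduction, re-genotyping excludes colonies that escaped deletion, and the empty untransduced cultures show that colony formation requires the factors.

One concern is continued expression from the integrated lentivirus. This need not cancel between groups, since null cells might silence the vector less effectively or depend on it more. It would matter greatly for a claim of stable, self-sustaining pluripotency. However, the vector encodes neither NANOG nor alkaline phosphatase, nor the enzymes that make SSEA-1. Those signals come from the cells' own genes, so even complete dependence on the transgenes would leave the finding of marker activation intact.

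A second concern is that deleted and undeleted cells also differ in proliferation and survival. Equal MOI and culture time do not give them equal numbers of divisions in which to reprogram. Over several weeks, that could account for much of a fivefold difference in yield. The cost of deletion also need not be equal in the two cell types. Undeleted neural stem cells show that the virus and conditions work for that lineage, but their deleted counterparts might arrest or die before reprogramming. This limits the explanation of the lower counts without undermining the verified fibroblast colonies.

The results would therefore support the conclusion that mouse fibroblasts can form expandable colonies expressing alkaline phosphatase, SSEA-1 and NANOG without canonical microRNAs when given the four factors. Dgcr8 loss lowers the yield to about a fifth, while in neural stem cells it prevents detectable colony formation under these conditions, whether through impaired growth, survival or reprogramming itself. Transgene independence and differentiation capacity would need separate tests only if the claim were extended to full pluripotency.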